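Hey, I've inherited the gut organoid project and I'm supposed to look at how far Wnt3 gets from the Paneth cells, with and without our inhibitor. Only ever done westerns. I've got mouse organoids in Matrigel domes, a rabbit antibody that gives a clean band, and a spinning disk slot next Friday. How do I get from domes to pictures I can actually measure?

I'd do whole-mount immunofluorescence, with a pilot this week, because a clean band doesn't guarantee staining and endogenous Wnt3 is hard to see. Try primary at 1:50, 1:200 and 1:500 alongside a no-primary control. Expect signal on Paneth cells and their immediate neighbours, fading up the crypt. Wnt3 knockout organoids, maintained with added Wnt, are the best specificity control if available.

For the experiment, treat budding organoids about three days after splitting with inhibitor or vehicle, in medium without added Wnt. On Tuesday, dissolve two or three domes per condition in cold Cell Recovery Solution for 30 to 60 minutes. Use cut tips and coat all plastic with 1% BSA, or you'll lose much of the sample. Let the organoids settle, fix in 4% PFA for 30 minutes at room temperature, wash, and block for an hour in PBS with 5% donkey serum and 0.2% Triton. Add primary overnight at 4°C, along with mouse anti-E-cadherin to outline cells.

On Wednesday, wash three times for an hour each, then incubate overnight with Alexa 647 anti-rabbit and 488 anti-mouse at 1:500, DAPI and rhodamine UEA-1. This lectin marks Paneth cells at the crypt base and avoids a clash with the usual rabbit lysozyme antibody. On Thursday, wash again and mount in fructose-glycerol under a #1.5 coverslip with a spacer.

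On Friday, use a 40x or 60x silicone or water objective and 0.5 µm steps, choosing crypts near the coverslip. Keep settings identical and unsaturated, and collect 15 to 20 organoids per condition.

In Fiji, working blind, trace along the basolateral membranes from the last Paneth cell and plot background-subtracted intensity against both distance and cell position. Count Paneth cells too, in case the inhibitor changes their number, and repeat across three independent cultures.

If the pilot is blank, try citrate retrieval or tyramide amplification. Failing that, request HA-tagged Wnt3 knock-in organoids and stain for the tag.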